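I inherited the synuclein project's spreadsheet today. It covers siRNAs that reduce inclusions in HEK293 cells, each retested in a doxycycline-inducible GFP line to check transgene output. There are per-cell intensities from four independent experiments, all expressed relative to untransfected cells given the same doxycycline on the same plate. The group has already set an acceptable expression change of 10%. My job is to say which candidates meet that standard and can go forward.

I should use the existing ratios and advance the candidates that stay within 10%. I will average technical wells within each experiment, calculate a confidence interval from the four experiment-level values, and pass a candidate when its interval sits between 0.9 and 1.1. Wide intervals will be marked as unresolved.

Could a ratio of one be concealing lost expression? It could if the denominator came from a non-targeting siRNA, because such a sequence can knock down an unintended gene and reduce GFP itself. I would then want to see it beside untreated cells and an unrelated control before trusting it. But this spreadsheet divides by untransfected, equally induced cells. They contain no siRNA that could have lowered the benchmark, so a candidate that matches them has kept its normal output. I have nothing to rescale and no reason to delay the list.

What remains is routine. I will order the passing candidates by how little they shift GFP, and request an independent siRNA for each to confirm the effect on inclusions.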